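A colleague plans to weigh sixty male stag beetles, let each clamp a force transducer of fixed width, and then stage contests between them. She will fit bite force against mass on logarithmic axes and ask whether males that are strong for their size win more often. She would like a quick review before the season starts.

Regressing raw force on mass is customary, but it ignores jaw angle, which affects force. Larger workers of one leaf-cutter ant species bite sensors at narrower angles, so she should check her beetles by filming bites at several widths.

She should divide each force by its modelled fraction of peak, trying a shared optimum angle, size-specific optima, and a shared optimum with size-varying stress or curve shape, all using beetle muscle parameters. If the exponents diverge and held-out bites cannot separate the models, she should report the range and analyse fighting success under each.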